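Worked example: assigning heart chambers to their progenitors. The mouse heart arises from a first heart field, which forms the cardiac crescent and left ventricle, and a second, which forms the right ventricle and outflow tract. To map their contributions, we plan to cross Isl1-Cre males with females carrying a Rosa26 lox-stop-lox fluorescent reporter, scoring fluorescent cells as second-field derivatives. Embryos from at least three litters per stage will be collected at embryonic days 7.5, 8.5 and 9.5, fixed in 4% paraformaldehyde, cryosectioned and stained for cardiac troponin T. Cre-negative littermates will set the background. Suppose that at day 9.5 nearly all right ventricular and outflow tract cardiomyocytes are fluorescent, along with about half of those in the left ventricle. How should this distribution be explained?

The fluorescence reports that a cell, or any of its ancestors, once made enough Cre to remove the stop cassette. It records neither when that happened nor how long Isl1 stayed on. Scoring it as second-field origin therefore requires that first-field progenitors never cross that threshold.

That assumption is doubtful, because Isl1 is also expressed transiently in early cardiac progenitors that form the crescent. These cells switch it off as they differentiate, whereas second-field cells maintain it. A short pulse could recombine the reporter in some first-field cells and miss others, with the fraction depending on reporter sensitivity. Even if the second field contributed nothing to the left ventricle, you could see just this pattern of nearly complete labelling on the right and mosaic labelling on the left.

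Some true second-field contribution is plausible, particularly near the future septum. However, to explain half the left ventricular myocytes it would have to extend well into the free wall, far beyond what more restricted second-field drivers mark. Autofluorescence or reporter leak is unlikely to produce so many bright cells, and your Cre-negative littermates would reveal either. They cannot reveal real recombination in the wrong population.

The likeliest explanation is that the right ventricle and outflow tract reflect sustained Isl1 expression in the second field, while much of the left ventricular signal comes from first-field cells that expressed it briefly. Score these cells as having a history of Isl1 expression, and do not conclude that half the left ventricle is second-field derived. Look for label in troponin-positive crescent cells and the early tube, although reporter lag makes a negative at day 7.5 uninformative. To apportion the fields, compare with Mef2c-AHF-Cre, or induce Isl1-CreER after the crescent has switched Isl1 off, ideally alongside first-field tracing with Hcn4-CreER.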